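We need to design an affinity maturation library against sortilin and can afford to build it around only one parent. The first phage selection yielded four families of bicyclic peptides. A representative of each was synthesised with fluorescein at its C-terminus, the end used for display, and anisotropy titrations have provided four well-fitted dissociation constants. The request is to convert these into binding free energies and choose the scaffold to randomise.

All four constants come from molecules labelled at a single position, so each contains an unknown dye contribution.

With total target R, total conjugate L and bound fraction f, mass action gives Kd = (R − fL)(1 − f)/f. Solving yields f = [S − √(S² − 4RL)]/(2L), with S = R + L + Kd. Anisotropy follows only fluorescent molecules, so the fitted energy is

ΔG(conjugate) = ΔG(peptide) + δ,

where δ depends on the peptide, dye and position. Replication cannot separate these terms. Successful display cannot set δ to zero either, since selection involved no dye. At room temperature, about 11 kJ/mol shifts Kd a hundredfold, enough to commit the library to the wrong family. Penalties that large are possible, though their prevalence is unknown.

Labelling the other terminus reveals the difference between two δ values, whereas removing the label eliminates δ. Therefore, synthesise all four parents unlabelled and measure them by surface plasmon resonance. At 25 °C, calculate ΔG = 2.48 ln(Kd/1 M) kJ/mol, and build on the parent with the most negative value.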